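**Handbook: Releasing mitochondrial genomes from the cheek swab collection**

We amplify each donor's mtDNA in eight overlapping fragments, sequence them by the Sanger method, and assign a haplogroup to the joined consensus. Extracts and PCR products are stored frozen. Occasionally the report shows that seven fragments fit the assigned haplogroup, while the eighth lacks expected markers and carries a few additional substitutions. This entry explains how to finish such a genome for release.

1. Compare the discrepancies with other lineages and other donors. Because mtDNA does not recombine, a lineage switch at fragment boundaries suggests exchanged tubes.
2. Retrieve the original extract, since stored products preserve any exchange.
3. **Re-amplify the whole odd fragment, including overlaps, and at least one majority fragment containing sites that distinguish the lineages.** The odd fragment is usually the foreign one, but it may be the only piece from your donor. Repeating it alone leaves the other seven untested. Check all eight if DNA is plentiful.
4. Sequence and classify each new product separately, so that the old assembly cannot sway the assignment.
5. If the odd fragment now matches the freshly confirmed majority, replace all of it, because editing single sites can leave foreign sequence behind. If it reproduces and the majority changes, resequence the genome. If both reproduce and fit one lineage, accept the private variants. If two lineages remain, investigate contamination or nuclear copies.
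6. Recheck markers and raw overlap reads, then examine the likely source sample, since swaps can be reciprocal.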